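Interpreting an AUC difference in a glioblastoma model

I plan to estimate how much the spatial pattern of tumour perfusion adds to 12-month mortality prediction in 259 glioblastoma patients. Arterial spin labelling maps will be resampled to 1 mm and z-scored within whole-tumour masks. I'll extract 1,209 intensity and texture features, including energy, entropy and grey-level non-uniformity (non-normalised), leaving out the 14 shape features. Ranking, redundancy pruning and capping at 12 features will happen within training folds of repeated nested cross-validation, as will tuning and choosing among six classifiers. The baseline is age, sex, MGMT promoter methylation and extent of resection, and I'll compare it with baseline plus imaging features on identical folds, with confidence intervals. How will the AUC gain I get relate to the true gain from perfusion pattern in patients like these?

Keeping selection, tuning and classifier choice inside the training folds should prevent appreciable optimism from overfitting. The remaining question is what information the features carry.

Dropping the shape features does not remove tumour size. Energy is the sum of squared voxel intensities, and after z-scoring within the mask, that sum is essentially the number of voxels. At 1 mm resampling, it is therefore tumour volume in cubic millimetres, or a multiple of it if an intensity offset is applied. Non-normalised grey-level non-uniformity also grows roughly in proportion to voxel count. Glioblastoma volumes commonly span more than tenfold, so size will dominate these features and many of their filtered versions. Redundancy pruning may simply keep one representative.

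This would be harmless if size were unrelated to mortality or already in the baseline. However, larger tumours tend to carry a worse prognosis, and age, sex, MGMT status and extent of resection capture little of the variation in size. Only the imaging model has access to it. Even a modest contribution from volume matters when the total gain may be just a few hundredths of AUC. Cross-validation will not expose this, because volume predicts in held-out patients too.

Add log tumour volume to both models and compare them on identical folds, allowing for a non-linear volume effect. Also drop energy, use normalised non-uniformity measures, and check how strongly the selected features still correlate with volume. Reporting baseline, baseline plus volume, and baseline plus volume plus perfusion features will separate the contributions.

As planned, your gain will probably overstate the gain from perfusion pattern, and could be positive even if pattern adds nothing. The size of the overstatement cannot be known beforehand. The figure to report for perfusion pattern is the gain over the baseline that includes volume.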